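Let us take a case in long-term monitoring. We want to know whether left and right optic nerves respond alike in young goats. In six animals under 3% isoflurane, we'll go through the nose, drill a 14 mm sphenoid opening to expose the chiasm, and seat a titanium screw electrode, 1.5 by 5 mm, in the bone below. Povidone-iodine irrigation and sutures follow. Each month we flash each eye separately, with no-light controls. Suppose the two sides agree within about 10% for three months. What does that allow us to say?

Picture what the optic axons go through. On surgery day they feel drilling vibration, perhaps some heat, and a brief exposure to antiseptic. Could we injure both sides equally and mistake that for natural symmetry? A midline approach makes shared injury possible, especially if iodine gets through the dura. But the screw sits in bone below the fibres, and they have weeks to recover from mild irritation between recordings. To conceal a real difference, damage would have to selectively reduce the stronger side by about the right amount across six animals. That is unlikely, particularly if amplitudes and latencies hold steady.

At each session, the goat goes under isoflurane, waits during setup, and receives flashes to one eye and then the other. Anaesthesia at this depth strongly depresses cortical responses, but retinal ganglion cells still fire, and their volley reaches the chiasm without crossing another synapse. Both nerves share the same anaesthetic and body temperature. With comparable adaptation and the other eye covered, we are comparing them in the same state, and growth or scarring around the single electrode should affect both similarly.

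Finally, is the signal really from the nerves? Retinal potentials spread through tissue, and a no-light control cannot exclude them. They would have to dominate the trace to hide a substantial nerve difference. Our screw is next to the chiasm and well behind the eyes, which favours the nerve signal, although a reference beside an eye would weaken that advantage.

We can reasonably say that the left and right optic pathways, as far as the chiasm, give flash responses alike to within about 10% in these anaesthetised, implanted young goats, and that the agreement lasts three months. That supports using the fellow eye as a comparator in later one-sided experiments, with differences of around 10% treated as normal variation. It does not by itself show that surgery left absolute function untouched.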